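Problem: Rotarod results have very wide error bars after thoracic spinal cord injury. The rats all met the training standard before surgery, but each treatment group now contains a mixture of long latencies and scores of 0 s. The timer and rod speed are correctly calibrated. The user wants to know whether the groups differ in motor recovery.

Some zeros may be refusals, which inflate variance and shrink group differences. Up to half of trained rats may not try. Before further testing, define an attempt as forepaw grasping with effort to stay on, and have a blinded operator record it separately from latency. Give failed attempts 0 s. After a non-attempt, check health, rest the rat and retry twice, then leave latency blank if it still refuses. Average attempted trials, report refusals by group, and reanalyze with refusals as zeros. This criterion is unvalidated, so have a second blinded rater check videos.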